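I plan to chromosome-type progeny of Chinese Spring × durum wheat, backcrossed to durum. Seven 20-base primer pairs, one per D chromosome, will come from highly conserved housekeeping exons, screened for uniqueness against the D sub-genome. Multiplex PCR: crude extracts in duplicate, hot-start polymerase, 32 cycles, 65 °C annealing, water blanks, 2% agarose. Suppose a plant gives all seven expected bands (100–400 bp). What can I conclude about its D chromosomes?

Scoring a chromosome by the presence of a PCR band works most simply in a diploid, or for an alien chromosome in a distant host, where the target has no close counterpart elsewhere. The method relies on the band disappearing when the chromosome is absent. Here the F1 is AABBD, and its backcross progeny carry anywhere from zero to seven D chromosomes, but all have A and B genomes. Those genomes contain homoeologous copies of most D genes.

The main risk is therefore amplification from A and B. Homoeologous coding sequences are roughly 97% identical, and highly conserved housekeeping exons are often closer still. A 20-base primer will typically have no mismatch or only one against the other copies. Discrimination generally needs a well-placed mismatch at the 3′ end, and screening against D alone does nothing to select for that. Annealing at 65 °C with a hot-start enzyme will not reject a perfect match, and will seldom suppress a single internal mismatch over 32 cycles.

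Product size is unlikely to rescue the assay. Conserved exons usually have identical lengths in all three genomes, so the products would run together on agarose. A pair spanning a variable intron might discriminate, but only by luck. Duplicates would reproduce the same bands, and water blanks would stay clean.

Seven bands therefore support no conclusion about the plant's D chromosomes. A plant with none, or the durum parent itself, would probably give all or nearly all seven. The primers should be redesigned against A, B and D together, with D-specific bases at their 3′ ends, or replaced by established D-specific markers. Each should be positive in Chinese Spring and negative in the durum parent and the corresponding nullisomic-tetrasomic line. A validated band then shows that its locus is present, while confirming an intact chromosome calls for markers on both arms or cytology.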